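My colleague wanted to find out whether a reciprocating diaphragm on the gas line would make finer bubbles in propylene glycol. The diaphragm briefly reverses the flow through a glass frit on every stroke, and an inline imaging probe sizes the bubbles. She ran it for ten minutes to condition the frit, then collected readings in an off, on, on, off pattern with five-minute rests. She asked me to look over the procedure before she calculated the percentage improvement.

The conditioning step means that neither off period is a trustworthy control. Glycol is viscous and wets glass, and reverse strokes probably draw it into the pores, narrowing them. Bubbles can then stay a quarter to nearly a half smaller with the diaphragm stopped. That may last thirty minutes or until the frit is dried, so her calculation would probably understate the improvement. A balanced order cancels linear drift but cannot undo this, and flat readings do not establish recovery.

I recommend repeating the work with a cleaned, dried frit and vessel. She should adjust the diaphragm with the vessel valved off, let steady bubbling stabilize, and collect every off reading. All the on readings follow, after settling, over a similar duration and at equal mean outlet flow. The improvement is 1 − (on diameter/initial off diameter), using number means, provided the gap clearly exceeds extrapolated baseline drift.

This memory is not well characterized for diaphragm drives. She can test it afterward by following steady bubbling for an hour or more and comparing both means and histograms with the originals.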